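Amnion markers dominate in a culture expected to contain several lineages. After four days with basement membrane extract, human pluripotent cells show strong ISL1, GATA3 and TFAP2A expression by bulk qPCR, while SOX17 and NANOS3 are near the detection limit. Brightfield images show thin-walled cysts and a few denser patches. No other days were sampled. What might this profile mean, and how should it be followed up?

The culture has most likely become mainly amnion-like, which fits both the markers and the thin-walled cysts. That doesn't exclude other lineages, because bulk qPCR can barely register a small germ cell-like population. The denser patches may hold those cells, residual pluripotent cells or primitive streak-like cells.

A real bias towards amnion is the other main possibility, so check when the matrix was added. Without added cytokines, an overlay a day after seeding favours amniotic or epiblast-like cysts, whereas one at about 2 hours favours irregular, mixed cysts containing germ cell-like cells. BMP signalling with too little WNT and Nodal activity also favours amnion. Harvest day could contribute too. Amnion-like cells arise early and can induce neighbouring fates, so one sample cannot distinguish absence from delay, although some SOX17 would usually be expected by day 4.

The quickest test is to stain intact day 4 wells for SOX17, TFAP2C and NANOG or OCT4, taking confocal stacks through cysts and patches. Triple-positive cells are germ cell-like. TFAP2C alone is insufficient because amnion expresses it, and SOX17 with FOXA2 suggests endoderm. Stain parallel wells for ISL1, SOX2 and TBXT to locate amnion-like, pluripotent and streak-like cells. Meanwhile, test the existing cDNA for SOX2, TBXT, GABRP and VTCN1, the last two supporting amnion over trophoblast or surface ectoderm. Include positive controls for the weak assays, such as definitive endoderm cDNA for SOX17.

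For the next run, seed 30,000 cells/cm² and compare 4% overlays at 2, 12 and 24 hours, since the best interval is uncertain. Keep 10 µM Y-27632 in all media, including overlays, until 24 hours after seeding. Renew the overlay daily and sample days 2, 3, 4 and 6, keeping the matrix lot constant. Rare positive clusters on day 4 would indicate dilution in the bulk measurement, so switch to counting cells. Clusters appearing only later call for a later harvest. If there are none at any time, try half and double the density with the early overlay, as density alone is unlikely to rescue a late one.

Should timing and density fail to help, reduce any added BMP4, or try 24 to 48 hours of pre-induction with 50 ng/mL activin A and 3 µM CHIR99021. Include a line known to make germ cell-like cells, since lines differ considerably.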